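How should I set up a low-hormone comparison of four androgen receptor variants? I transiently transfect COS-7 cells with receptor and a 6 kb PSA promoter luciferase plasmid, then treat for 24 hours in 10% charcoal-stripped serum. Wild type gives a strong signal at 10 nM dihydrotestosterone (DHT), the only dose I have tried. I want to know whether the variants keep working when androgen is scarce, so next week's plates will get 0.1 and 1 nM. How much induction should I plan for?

Use a reporter with two hormone response elements and a TATA box for those doses, because PSA may be almost silent there. DHT's tight binding invites you to assume a subnanomolar EC50 and scale down from 10 nM, but that can overestimate induction tenfold or more. The promoter strongly affects both steepness and the dose needed.

1. Predict from the same promoter and cells. For PSA, expect about 1-fold at 0.1 nM and 1- to 2-fold at 1 nM. The tandem reporter should respond well at 1 nM, though only modestly at 0.1 nM.

2. Pilot both across the full range. Inspect vehicle signals too, since high background shrinks fold induction.

3. Include 2, 3 and 5 nM to catch the PSA rise, and 30 and 100 nM to seek its plateau. Fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is concentration, leaving n free. A slope of one cannot fit if baseline-subtracted signal grows more than tenfold over a tenfold dose step.

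4. Run a 10 nM control and the tandem reporter alongside low-dose PSA wells. If both respond, flat wells probably reflect the promoter.

5. Normalize to receptor protein and express everything relative to vehicle-treated wild type, preserving basal differences. Calculate 100 × (variant / wild type − 1) in vehicle and at each responsive dose, since a low-dose loss can become a high-dose gain.

6. Confirm important variants on PSA at doses that induce it. Most profiles should agree, but an effect can reverse.

Results from other labs are mixed, so let your pilot decide whether this holds for you. Repeat it if you change cells, serum, ligand or receptor level, and don't assume endogenous genes share the threshold.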